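See a cell surrounded by captured antibody, and you might conclude that it secreted the stuff. But in assays that house single cells in microscopic open cups, antibody can wander between cups during loading. Unless a soluble blocker intercepts it, idle cells receive credit for their neighbours' work.

PET scans invite a similar error. Injected cells are tagged with radioactive metal, which escapes when they die and lodges in bone. The skeleton seems to have attracted cells, unless a metal-binding drug helps flush the loose tag away. Both instruments faithfully locate a molecule that has parted company with its source.

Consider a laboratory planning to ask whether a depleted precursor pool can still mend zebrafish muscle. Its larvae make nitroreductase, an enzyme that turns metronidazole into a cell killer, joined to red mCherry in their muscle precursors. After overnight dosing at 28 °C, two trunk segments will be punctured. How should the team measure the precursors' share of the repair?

Counting red fibres is tempting, since precursors pass on their colour when they fuse. Yet the killed precursors, like the dying injected cells, have label to shed, and punctured fibres, like open cups, may receive it. The tally would flatter the survivors and make depletion seem less consequential.

Existing fibres can indeed turn red within hours of wounding in ablated larvae, then fade. They have probably taken up released mCherry, and need never have fused with a precursor. No equivalent of the blocker or flushing drug is established here, so the team must sort fibres by their histories. It should image the same segments in three dimensions before wounding, a few hours later and daily for three days, keeping settings fixed. Fibres red beforehand or only fleetingly must be excluded. Those gaining durable colour from about one to two days, as timed in vehicle-treated larvae, are the ones to count.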